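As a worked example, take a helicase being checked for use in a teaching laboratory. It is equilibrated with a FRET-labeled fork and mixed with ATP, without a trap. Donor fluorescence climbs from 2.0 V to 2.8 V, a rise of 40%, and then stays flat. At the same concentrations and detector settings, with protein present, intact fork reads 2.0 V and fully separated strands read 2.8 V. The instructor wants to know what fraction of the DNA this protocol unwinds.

A multiple-turnover trace that settles well below complete unwinding calls for a check of mixing order, because preloading enzyme on DNA can give about half the yield obtained by preincubating it with ATP. Here, however, the trace ends at the reading for fully separated strands. The 40% rise reflects the dyes and the background, and there is no missing product for another order to recover. The standard analysis is appropriate.

1. Convert voltage to fraction unwound with F(t) = [S(t) − Sintact]/[Sseparated − Sintact], where S is the measured signal. At the endpoint this gives (2.8 − 2.0)/(2.8 − 2.0), or 1.0. This calibration matters most, because dividing the rise by the starting voltage does not measure the fraction of DNA opened.

2. Overlay several shots, check that they agree, and average them. Use their scatter, together with that of the two standards, to estimate the uncertainty of the endpoint.

3. Fit the average to F(t) = A1[1 − exp(−k1·t)]. Add a second term, A2[1 − exp(−k2·t)], only if the residuals show a systematic pattern. The total fitted amplitude should match the endpoint calculated directly.

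4. Run the routine blanks. Leaving out ATP, or substituting an ATPase-dead protein, should abolish the rise. A native gel of the stopped reaction can confirm strand separation independently if desired.

5. Record the fork, concentrations and temperature, and state that ATP started the reaction and that the enzyme was free to rebind.

The instructor can report essentially complete unwinding under these conditions and keep the protocol as it stands. Any fitted rate is an apparent rate for this procedure. The result does not say how much DNA is opened in a single binding event, which would require a separate experiment with a protein trap, but that is not needed to answer the question asked.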